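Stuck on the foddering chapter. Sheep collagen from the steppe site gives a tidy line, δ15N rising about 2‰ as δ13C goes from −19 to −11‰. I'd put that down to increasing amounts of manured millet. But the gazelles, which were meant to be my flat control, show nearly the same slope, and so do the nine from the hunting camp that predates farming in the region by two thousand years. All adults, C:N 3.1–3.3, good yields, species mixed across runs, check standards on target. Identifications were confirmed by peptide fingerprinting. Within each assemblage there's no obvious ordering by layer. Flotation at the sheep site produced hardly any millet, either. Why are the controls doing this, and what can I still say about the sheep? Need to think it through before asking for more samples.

My best bet is that the controls are recording wild vegetation. Steppe C4 plants, especially chenopods and amaranths, can have naturally higher δ15N than the C3 plants beside them, so eating more of them raises both values together. That doesn't hold everywhere, so it needs checking locally. Animals ranging between wetter and drier country could give a similar line. The camp gazelles show that it needs no farming.

I can still say that the sheep ranged from mostly C3 diets to roughly half C4 or more. I can't attribute that to millet or manure, and the flotation gives little support. Nor can I exclude foddering, since cut wild plants would look like grazing.

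Before requesting more bone, I should do three things:

- I'll regress δ15N on δ13C by group and compare intercepts as well as slopes, then subtract the rise the gazelles predict from the sheep's 2‰. If the remainder is within error of zero, wild forage is enough to explain it. Sheep sitting above contemporary gazelles at the same δ13C would merit pursuing, though species differences and dung-enriched pasture could also explain that.
- I'll check the flotation records for chenopod seeds, especially in burnt dung.
- I'll look for regional plant data, or run modern C3 plants, C4 grasses and chenopods separately, from the same unmanured spots. My explanation predicts a C4 excess of about 3 to 4‰ in δ15N.

If that leaves it open, sequential dentine from a few sheep and gazelles is the best request. Winter C4 peaks confined to sheep would suggest stored fodder.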